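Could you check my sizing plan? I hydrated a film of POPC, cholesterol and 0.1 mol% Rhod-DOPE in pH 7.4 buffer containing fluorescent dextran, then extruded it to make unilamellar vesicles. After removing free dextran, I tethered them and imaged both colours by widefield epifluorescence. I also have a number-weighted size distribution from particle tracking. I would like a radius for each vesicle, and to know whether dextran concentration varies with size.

Use the usual square-root conversion, because your rhodamine should report membrane area.

That conversion becomes misleading when Rhod-DOPE is premixed into ionizable-lipid nanoparticles. There the dye tends to follow volume, probably because it is negatively charged and gets packed inside with the RNA and cationic lipid during acidic mixing. Your vesicles are single bilayers around water. They have no lipid core to capture the dye, so it stays in the membrane.

1. Subtract local background and channel bleed-through, then integrate each spot in both colours.
2. Calculate r = k√I, where I is rhodamine intensity. Set k to the median radius from tracking divided by the median of √I, provided both measurements cover the same population.
3. Divide the dextran signal by the lumen volume, (4/3)π(r − t)³, taking the bilayer thickness t as about 4 nm. This gives a relative concentration.
4. Plot that concentration against radius, counting empty vesicles separately.

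At constant concentration, the raw dextran/rhodamine ratio should roughly double when the radius doubles, simply because volume grows faster than area.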